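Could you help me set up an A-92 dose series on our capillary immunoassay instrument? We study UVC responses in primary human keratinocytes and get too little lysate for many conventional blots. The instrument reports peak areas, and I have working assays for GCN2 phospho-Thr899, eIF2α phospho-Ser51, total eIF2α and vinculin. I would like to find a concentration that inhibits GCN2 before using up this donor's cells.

The usual first move would be to add A-92 until the Thr899 peak flattens. However, GCN2 can keep phosphorylating itself at doses that already stop it phosphorylating eIF2α, whichever instrument measures it. Following that peak can make an effective dose look useless, or lead you to concentrations where the drug provokes eIF2α phosphorylation. Let the Ser51 peak decide.

1. Prepare vehicle and 1.25, 2.5, 5, 10 and 20 µM A-92, each in irradiated and mock-irradiated wells. Keep the mock series even though cells are scarce. It is how you tell too little inhibition from stress caused by the compound.

2. Use the exposure and recovery time planned for your real experiment, with drug present throughout recovery.

3. Measure phospho-Ser51, total eIF2α and vinculin within their linear ranges. Thr899 is optional and serves to show that UVC activated GCN2.

4. Divide the phospho-Ser51 area by the total eIF2α area to obtain R. Calculate the remaining response as (R with UVC and drug − R of mock vehicle) / (R with UVC and vehicle − R of mock vehicle).

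5. Take the lowest concentration that gives nearly zero while its mock-irradiated partner stays at or below baseline. Accept it even with a tall Thr899 peak. If Ser51 rebounds further up the series, you have probably left the useful range, which may span only a few fold.

6. Confirm that GCN2 knockdown suppresses the Ser51 rise and gives a similar phenotype. If PERK, PKR or HRI also responds to your treatment, aim for the level in irradiated knockdown cells. Do not add drug to remove leftover translation arrest or stress granules, since some of both can persist after GCN2 depletion.

The evidence for this behavior is limited, and laboratories do not all agree. Treat your titration and knockdown as the test of whether it holds in keratinocytes, and start afresh if you change inhibitors.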